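A label earns the name "specific" only among the things somebody examined, and elsewhere it may pick out more. I am writing with two examples before you order antibodies.

Fly researchers activate neurons with genetic drivers thought to be confined to the brain. Some also reach the nerve cord, so a fall in sleep after induced sleep can look like compensation when it is probably the work of cord neurons.

Genome researchers follow the silencing complex HUSH by its component MPP8. But MPP8 has other partners, and can accumulate at sites that HUSH is leaving. Measuring the defining component, TASOR, separates the two. Now consider your project.

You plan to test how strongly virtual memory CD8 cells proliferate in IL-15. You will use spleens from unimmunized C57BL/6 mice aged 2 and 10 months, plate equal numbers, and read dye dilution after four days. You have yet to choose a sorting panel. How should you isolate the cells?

Your panel will decide whose behaviour you measure, just as the driver and MPP8 do. The customary CD44hi CD122hi CD49dlo gate can admit Ly49+ regulatory cells, your equivalent of cord neurons or independently bound MPP8. They peak in middle age, so a changed mixture could pass for changed responsiveness, in a direction I cannot predict.

Separate them before plating. Gate live CD3+ CD8β+ singlets, apply the customary markers, and split with anti-Ly49 clone 14B11. Not every lab finds the same overlap, so record it for each mouse. Culture both fractions separately, treating the Ly49− wells as virtual memory.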